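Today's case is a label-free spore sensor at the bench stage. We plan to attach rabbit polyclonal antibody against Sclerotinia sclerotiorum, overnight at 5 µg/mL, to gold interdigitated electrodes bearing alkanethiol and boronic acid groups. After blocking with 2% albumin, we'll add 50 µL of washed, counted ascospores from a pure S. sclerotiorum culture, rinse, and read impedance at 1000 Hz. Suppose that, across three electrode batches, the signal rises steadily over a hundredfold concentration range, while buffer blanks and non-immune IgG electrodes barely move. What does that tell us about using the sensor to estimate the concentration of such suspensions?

My first thought is that boronic acid binds sugars, so leftover sites might catch spore walls without help from the antibody. Spores could also simply settle and resist rinsing. But either effect, if large enough to explain the curve, should appear on the non-immune IgG electrodes given the same spores, and those barely move.

I also wonder about conductivity, since impedance at 1000 Hz can respond to dissolved ions as well as the electrode surface. Carryover would have to increase with spore concentration and survive both washing and rinsing. It too would affect the IgG controls, while the flat buffer blanks argue against drift. Antibody-mediated capture is much the likeliest explanation.

Could the polyclonal antibody recognize other fungi? It could, and that would matter in field samples, but these pure suspensions contain none.

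I would conclude that the sensor gives a reproducible, antibody-dependent response that can be calibrated to estimate the concentration of washed S. sclerotiorum ascospores across the tested hundredfold range. I would keep the buffer, 50 µL volume, incubation and rinse the same for standards and unknowns, and take the precision from the scatter around the calibration curve.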